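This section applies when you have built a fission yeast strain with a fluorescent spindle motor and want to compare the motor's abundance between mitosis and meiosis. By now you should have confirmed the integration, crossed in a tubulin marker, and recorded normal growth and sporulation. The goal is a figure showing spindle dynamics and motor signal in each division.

A quick comparison could present damage from the tag as a feature of meiosis. Pkl1-3×GFP, for instance, looks clean in rich-medium mitosis, yet gives short spindles, extended metaphase and near-universal anaphase protrusions in meiosis I. Few constructs are characterized, so expect some impairment and check yours.

1. Write down the motor's mutant defects and score them, because length measurements and spore counts can miss them.
2. Image tagged and untagged strains in meiosis I and in mitosis on rich and mating media. This distinguishes tag, medium and division effects.
3. Acquire every minute for three to four hours, including breakdown, because some faults emerge late.
4. Compare timing, length, speed and defects within assembly, metaphase and anaphase, since one phase may be spared. Twenty cells reveal only large effects.
5. Quantify only spared phases. For Pkl1, use the frame one minute before the plateau.
6. Divide background-subtracted, integrated motor signal by that of tubulin on sum projections, because meiotic spindles hold more tubulin.
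7. Verify affected phases without the tag, and state that fusion intensities may differ from native ones.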